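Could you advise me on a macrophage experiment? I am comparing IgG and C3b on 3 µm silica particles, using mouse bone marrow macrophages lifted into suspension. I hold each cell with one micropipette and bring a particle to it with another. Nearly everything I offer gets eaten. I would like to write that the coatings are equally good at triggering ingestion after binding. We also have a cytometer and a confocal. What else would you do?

Let the cells and particles mix freely, then measure what share of the associated particles is inside. With neutrophils, pipette delivery can erase an IgG advantage that is clear in suspension. Your macrophages may differ, but your present data cannot tell you.

Link an Atto647 oligonucleotide covalently to the silica, coat at matching densities below the uptake plateau, and leave some unopsonized. Shake around ten particles per cell without serum at 37°C, trying 10–25 minutes first. Move to ice, split, and add buffer or the complementary BlackBerry Quencher strand at 1 µM final. Fix ten minutes later.

Measure background-subtracted mean fluorescence over all macrophages, calling the quenched value Q and the buffer value U. Obtain r from the corresponding ratio for free particles. Within each mouse, rank by (Q/U − r)/(1 − r), which assumes the dye stays equally bright after ingestion. Please skip percent positive, as one internal particle is enough to qualify a cell.

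Use your confocal to check particle location, and your pipettes to describe how engulfment proceeds.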